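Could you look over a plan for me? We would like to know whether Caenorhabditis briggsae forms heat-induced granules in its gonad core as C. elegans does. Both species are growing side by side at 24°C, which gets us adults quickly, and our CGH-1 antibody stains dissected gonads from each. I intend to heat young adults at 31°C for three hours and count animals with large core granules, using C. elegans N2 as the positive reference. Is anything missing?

Grow fresh cohorts of both species at 20°C from hatching. N2 raised at 24°C makes hardly any large core granules, so your reference would fail and a blank in C. briggsae would be uninterpretable. N2 oocytes would still respond, making the run look sound.

Keep the worms fed, pick mid-L4s by morphology, and wait 18–20 hours at 20°C. Give sealed, seeded plates three hours in a 31°C bath, holding controls at 20°C. Dissect and fix at once, before granules disperse. Grade cores as having large, small or no granules, with cutoffs from heated and unheated pilots raised at 20°C. Leave out perinuclear P granules and tally oocytes apart. The great majority of heated N2 should have large granules, and unheated N2 almost never should.

Support for the rearing effect is limited and comes from C. elegans, so test it in C. briggsae by keeping an additional 24°C group. That species may also need a different heat dose, which you can explore once N2 works.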